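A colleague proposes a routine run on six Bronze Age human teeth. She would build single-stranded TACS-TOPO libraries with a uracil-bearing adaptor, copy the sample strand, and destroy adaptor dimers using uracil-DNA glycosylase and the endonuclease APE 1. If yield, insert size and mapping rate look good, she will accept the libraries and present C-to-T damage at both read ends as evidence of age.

Her quality checks would pass libraries missing half the evidence she wants. In TACS-TOPO preparations of ancient DNA, this dimer removal abolishes the 3′ C-to-T signal even though the strand is copied first. The 5′ signal survives, and all three of her metrics look ordinary.

She should exchange the uracil near the first adaptor's 5′ end for a dSpacer, a stable residue carrying no base, and drop both enzymes. Damage then shows at both ends, with broadly similar yield. Dimers are less well controlled at very low input, so I recommend proceeding with that change and a gel check.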